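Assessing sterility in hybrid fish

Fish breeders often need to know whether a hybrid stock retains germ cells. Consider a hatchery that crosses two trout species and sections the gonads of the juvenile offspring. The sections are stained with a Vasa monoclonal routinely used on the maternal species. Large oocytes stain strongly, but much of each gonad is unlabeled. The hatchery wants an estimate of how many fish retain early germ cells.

The antibody's record covers only one parent. In Drosophila melanogaster–simulans hybrids, the DSHB rat monoclonal can make occupied germaria appear vacant because it misses simulans Vasa, the only form detected through stage 3. Whether trout behave similarly must be tested, and stained large oocytes cannot settle it. Validate an antibody on early germ cells of both parental species, then apply it alongside the monoclonal on hybrid sections. Cells labeled only by the validated antibody reveal what the monoclonal overlooks. Use the validated stain to count fish with early germ cells, and divide by all fish examined.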